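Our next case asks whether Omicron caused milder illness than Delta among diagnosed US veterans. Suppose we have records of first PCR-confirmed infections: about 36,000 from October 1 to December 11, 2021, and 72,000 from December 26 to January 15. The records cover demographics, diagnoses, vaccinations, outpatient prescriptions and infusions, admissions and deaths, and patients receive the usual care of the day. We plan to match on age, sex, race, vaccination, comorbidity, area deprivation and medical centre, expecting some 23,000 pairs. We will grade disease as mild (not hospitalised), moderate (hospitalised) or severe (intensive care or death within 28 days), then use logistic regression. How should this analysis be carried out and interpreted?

Since variant is assigned by date, I need to ask what else changed between these windows. Treatment did. Monoclonal antibodies were in use against Delta, but the main products lost activity against Omicron, and sotrovimab was scarce. Nirmatrelvir and molnupiravir were authorised on December 22 and 23, just before the second window. These treatments prevent the admissions I am counting, and matching on comorbidity will not balance them.

How large is that effect? As a rough illustration, treating 5% of patients with an 80% effective drug removes 4% of admissions, perhaps 10% if it is targeted at those at highest risk. Oral supplies were very limited that January, and antibody use during Delta pushes the other way. Treatment could shift the estimate, but is unlikely to manufacture a reduction of a third or more. The prescription and infusion records let me check this directly.

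Immunity changed too, as boosters spread, so I would match vaccination by dose number and time since the last dose. Undocumented earlier infections may still flatter Omicron somewhat, while incidental positive tests on admission probably do the reverse.

I would go ahead with the matching, check balance and allow everyone 28 days of follow-up. I would fit logistic models accounting for pairing, one for moderate or severe disease and one for severe disease, reporting absolute risks and risk ratios alongside odds ratios. I would tabulate outpatient antivirals and antibodies by period, then run a sensitivity analysis censoring patients at treatment, with weighting for their likelihood of being treated. Simply dropping them would selectively remove high-risk patients. I expect Omicron to show substantially lower risk in both analyses. I would interpret that as milder illness among comparable diagnosed veterans under the care then available, without treating the ratio as a pure measure of intrinsic virulence.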